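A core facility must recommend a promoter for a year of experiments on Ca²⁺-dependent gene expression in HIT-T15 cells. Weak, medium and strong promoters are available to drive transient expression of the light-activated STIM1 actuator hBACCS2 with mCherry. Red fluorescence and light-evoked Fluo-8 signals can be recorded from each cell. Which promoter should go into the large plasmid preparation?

Recommending whichever promoter gives the most red would commit the year's work to expression levels that deliver less Ca²⁺. The better rule follows from how the signals arise.

1. Red fluorescence tracks actuator expression.
2. The Fluo-8 rise reports Ca²⁺ entering through Orai, whose activation depends on the ratio of STIM1 to channel.
3. A stronger promoter supplies more actuator but no more channel. In strongly expressing HIT-T15 cells, usable Orai limits the response.
4. This reasoning alone suggests a plateau. In fact, responses in this line fall with brightness, for reasons that remain unsettled.
5. Putting the species-matched channel on the same transcript supplies more Orai wherever there is more actuator. Many cells then respond across the expression range.

The facility should therefore place hBACCS2-IRES-ORAI1-IRES-mCherry behind each promoter and calculate ΔF/F = (F at 100 s − starting F)/starting F for every cell. Count and exclude cells with high resting Ca²⁺ or signals beyond the dye's range, retain nonresponders, and prepare the ORAI1-containing plasmid with the best median response.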